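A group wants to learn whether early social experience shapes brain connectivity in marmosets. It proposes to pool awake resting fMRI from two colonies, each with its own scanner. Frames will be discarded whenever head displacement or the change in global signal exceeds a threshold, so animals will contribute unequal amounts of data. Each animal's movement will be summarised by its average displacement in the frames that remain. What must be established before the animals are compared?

Check connectivity against frames discarded and fraction kept, alongside average displacement. The need follows from how the average is built.

Let an animal have N frames, of which a set R survives. Its mean motion is m = (sum of displacements in R)/|R|, its loss is k = N − |R|, and its retained fraction is p = |R|/N. Adding more discarded frames changes k and p but leaves m untouched. Independence from m therefore does not imply independence from k or p.

Human resting-state connectivity processed in CONN does sometimes pass on m while varying with frame loss. I suspect that heavily scrubbed scans yield noisier or biased estimates, and marmosets could be affected too.

So correlate each denoised connection with m, k and p across animals, and compare with permutation nulls, taking 95% overlap as a rule-of-thumb minimum. Exclude corrupted scans, failed normalisations and animals with p < Q1 − 3(Q3 − Q1), using quartiles from the full dataset. Recalculate all three checks for each colony and for the pool before testing social experience.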